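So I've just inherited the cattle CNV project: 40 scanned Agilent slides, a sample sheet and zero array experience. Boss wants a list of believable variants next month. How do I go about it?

Start by matching the scans to the sample sheet and identifying the reference animal, array design and genome build. If you only have images, ask the scanning facility for Feature Extraction files and QC reports.

Load those into Agilent Genomic Workbench, or use limma and DNAcopy if you prefer R. Set aside arrays whose noise score (DLRS) exceeds 0.3. In Workbench, call variants with GC correction and ADM-2 at 6, requiring five probes and an absolute mean log2 ratio of 0.3.

Stick to autosomes initially, merge overlapping calls, inspect the plots and compare with published cattle CNVs on the same build. Calls in nearly every animal often belong to the reference.

Order primers by week two to check 10 to 20 varied calls by qPCR, with BTF3 as the control.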